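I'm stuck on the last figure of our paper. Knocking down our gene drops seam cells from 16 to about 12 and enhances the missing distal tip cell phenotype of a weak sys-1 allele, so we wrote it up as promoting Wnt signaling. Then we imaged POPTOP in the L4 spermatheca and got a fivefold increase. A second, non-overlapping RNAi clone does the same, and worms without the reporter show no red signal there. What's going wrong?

Probably nothing is wrong, and your gene may well promote Wnt signaling. In the L4 somatic gonad, POPTOP can rise along with nuclear POP-1, even though excess POP-1 normally represses Wnt targets. Losing LIT-1, which promotes signaling by driving POP-1 export, can itself brighten the reporter there. Your controls address off-target RNAi and autofluorescence, so I'd consider these causes in order:

- The knockdown may raise nuclear POP-1, which could explain all three results. Check tagged POP-1 in the spermatheca for accumulation and in seam daughters for lost asymmetry. Reduced LIT-1::GFP alongside it would suggest impaired export.
- The knockdown may desilence the repetitive transgene or activate its minimal promoter. POPFOP, with mutated TCF sites, would rise too, and you'd need a different readout.
- The cells may differ in stage or identity. Match animals by vulval shape, count nuclei, and measure signal per cell.

Alongside the POP-1 imaging, knock down your gene in POPTOP and POPFOP side by side, with about 20 animals each at identical settings. POPTOP doesn't respond this way in every tissue or stage, so check that reducing lit-1 brightens your spermathecae, ideally with a temperature-sensitive allele shifted for the final day. Add pop-1 double RNAi from L1, diluting the single knockdowns equally with empty vector. If POPFOP stays flat and the increase needs POP-1, it is TCF dependent, but that still doesn't show stronger signaling.

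Build the figure around POP-1 asymmetry or a target in the affected lineage, such as ceh-22b, and report the POPTOP result beside the lit-1 control. Either way, narrow the claim to promoting Wnt-dependent fates in the seam and distal gonad.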